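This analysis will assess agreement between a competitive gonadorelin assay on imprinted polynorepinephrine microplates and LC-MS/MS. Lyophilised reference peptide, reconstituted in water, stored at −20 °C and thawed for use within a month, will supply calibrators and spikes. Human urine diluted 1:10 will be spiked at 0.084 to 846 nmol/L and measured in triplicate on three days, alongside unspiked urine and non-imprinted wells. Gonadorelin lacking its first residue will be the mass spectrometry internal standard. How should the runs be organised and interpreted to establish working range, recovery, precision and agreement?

Let's draw one stock feeding both methods. If it degraded, calibrators and spikes would fall together, so recovery and agreement could look good while the concentrations were wrong. We would need a loss of roughly 10% or more to matter. Gonadorelin is a short peptide with blocked ends, no cysteine, methionine or asparagine, and no fold to lose. A month at −20 °C is unlikely to cost that much, and single-use aliquots are sufficient. A small loss of internal standard would cancel because every tube in a run receives the same amount.

Next we consider the span of four orders of magnitude. A competitive curve flattens at both ends, and the mass spectrometer may need the highest samples diluted. That limits where we compare the methods, but finding those limits is part of the study.

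We can therefore proceed as planned. Each day we prepare fresh calibrators in diluted urine and separate validation spikes, then split each sample between the methods. Internal standard goes only into the LC-MS/MS portion, since it could compete for imprinted sites. Each plate carries a full curve, distributed triplicates, unspiked urine and non-imprinted wells, which should show little specific displacement. For LC-MS/MS, we bracket samples with quality controls, inject blanks after high samples and dilute over-range samples with blank matrix.

We fit a four-parameter logistic curve to the plate data and a weighted line to the peak-area ratios. Recovery is measured minus unspiked concentration, divided by the amount added, and analysis of variance by day gives repeatability and intermediate precision. The working range is the continuous interval meeting preset limits, such as 80–120% recovery and CV within 20% for plates, and 15% bias and CV for LC-MS/MS. Within the shared range, we assess agreement with Bland–Altman limits on log ratios and weighted Deming regression, multiplying concentrations by ten when quoting undiluted urine.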